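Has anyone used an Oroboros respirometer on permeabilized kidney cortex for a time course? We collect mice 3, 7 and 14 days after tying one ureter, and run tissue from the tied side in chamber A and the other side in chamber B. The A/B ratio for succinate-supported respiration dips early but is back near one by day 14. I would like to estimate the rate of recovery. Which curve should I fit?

The usual first move is to fit a curve to those ratios, but that measures recovery only if chamber B stays normal. The ratio also returns to one if the untied kidney declines. That kidney handles extra filtration and is exposed to the same circulating signals, and after two weeks its mitochondria can be substantially impaired. Changing the instrument or tissue preparation does not remove this problem, because it arises in the animal.

Repeat the series with sham-operated mice at every time point. Handle sham, tied and untied tissue in the same sessions, with matched loading and alternating chambers. Plot absolute rates for all three. At each time, estimate tied minus sham, untied minus sham, and the paired difference between sides, each with a confidence interval. Real recovery would appear as the tied kidney approaching sham.

The timing of contralateral changes is not well established, so check each day separately. Your current series shows that the sides converge, but it cannot say whether they converge on a healthy value.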